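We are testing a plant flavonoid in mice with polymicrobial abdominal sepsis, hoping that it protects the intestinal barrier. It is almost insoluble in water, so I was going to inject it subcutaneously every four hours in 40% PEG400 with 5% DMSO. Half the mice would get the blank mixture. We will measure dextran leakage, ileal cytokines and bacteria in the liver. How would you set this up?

Choose your carrier for inactivity before solubility. DMSO/PEG400 can itself reduce gut leakage, inflammation and organ bacteria, even when injected far from an infection. Your blank group would share that protection, so it could not reveal any flavonoid benefit already masked. Try 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin instead. The evidence comes from *Pseudomonas* and may not transfer, so first compare your chosen carrier with equal-volume saline in septic mice, using your schedule and readouts. Adopt it only if it shifts them far less than you expect the flavonoid to, and retain both controls.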